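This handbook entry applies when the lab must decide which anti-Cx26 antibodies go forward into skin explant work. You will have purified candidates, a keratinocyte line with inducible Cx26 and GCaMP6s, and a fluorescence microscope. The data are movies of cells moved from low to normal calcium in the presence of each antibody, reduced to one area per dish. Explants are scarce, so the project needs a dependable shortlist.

Each area is dominated by a delayed calcium wave, which crests at 2–3 minutes and follows a short spike within the first 20 seconds. Telling antibodies apart depends on having that wave in the controls. Stripping out extra calcium to open more channels can remove it, leaving good and poor blockers with similarly small areas.

1. Induce expression for about 24 hours. Leaky channels kill cells when expressed without control.
2. Establish the starting calcium before ranking anything, because this matters most. Begin with confluent dishes at 60 µM for 15 minutes at room temperature. At 20 µM the wave can vanish, possibly because an intracellular amplifier fails. That boundary is known from just one line, so try several levels with and without blocker and adopt the best separation.
3. Prepare unblocked, uninduced and 100 µM flufenamic acid dishes, ideally with a known selective blocker too. These show how much signal depends on the channels. Every recording needs a fresh dish.
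4. Collect a 20-second baseline at one frame per second, bring calcium to 2 mM, and image for ten minutes. The wave needs more than roughly 0.5 mM, and the area levels off at 1–2 mM.
5. End with about 0.4 µM ionomycin. A peak well above both phases shows that the indicator had room to respond.
6. Average ΔF = F − F0 over the cells, with F0 as baseline. Divide by peak ionomycin ΔF to put dishes on one scale, then integrate from calcium addition to just before ionomycin.
7. Inspect the unblocked traces. If they lack the wave, postpone ranking and check both calcium concentrations, since the channels may still be active.
8. Shortlist by reduction in area, remembering that this index may be nonlinear. Use dye uptake for candidates that pull traces below baseline, where area no longer reflects calcium load.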